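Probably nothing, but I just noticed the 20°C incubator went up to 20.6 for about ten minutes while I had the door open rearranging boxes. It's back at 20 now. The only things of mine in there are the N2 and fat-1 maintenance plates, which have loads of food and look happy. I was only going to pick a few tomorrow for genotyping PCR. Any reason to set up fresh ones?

No, your plates are fine. Ten minutes at 20.6°C is well within the normal growing range for both N2 and fat-1, and the agar will barely have warmed in that time. It won't affect your genotyping, so pick from them tomorrow as planned.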